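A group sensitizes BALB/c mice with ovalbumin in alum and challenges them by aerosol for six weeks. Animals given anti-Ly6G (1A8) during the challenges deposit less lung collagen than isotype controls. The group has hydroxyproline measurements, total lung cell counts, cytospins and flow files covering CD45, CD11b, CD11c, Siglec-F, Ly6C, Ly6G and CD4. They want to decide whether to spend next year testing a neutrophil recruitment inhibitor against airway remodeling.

**1. What must be settled before choosing the drug?**

They need to know which cells the antibody removed. In allergic lungs, many eosinophils can carry Ly6G and disappear with the neutrophils. If eosinophils drive the collagen, the drug targets the wrong cell.

**2. How can the existing files help?**

Gate eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, and confirm on cytospins. Identify neutrophils without Ly6G too, since injected antibody masks it. For both populations and CD4 T cells, calculate percent loss from absolute numbers: 100 × (1 − treated/isotype). Assess eosinophil Ly6G in challenged controls against a fluorescence-minus-one tube, staining afresh if necessary.

**3. If eosinophils fell, what would justify the project?**

They should run anti-CCR3 with its own isotype, verifying that it spares neutrophils and removes eosinophils at least as well as 1A8. Unchanged collagen would support pursuing neutrophils. Reduced collagen would mean that eosinophil loss might explain both effects, so they should test 1A8 in eosinophil-deficient mice before committing the year.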